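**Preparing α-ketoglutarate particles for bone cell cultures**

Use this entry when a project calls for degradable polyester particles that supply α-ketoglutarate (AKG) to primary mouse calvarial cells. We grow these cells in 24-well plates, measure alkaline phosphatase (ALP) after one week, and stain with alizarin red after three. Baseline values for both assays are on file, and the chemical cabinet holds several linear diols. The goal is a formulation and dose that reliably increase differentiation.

1. **Start with 1,8-octanediol.** This choice matters most, because cells take in the particles and get one diol per AKG. Although 1,10-decanediol promises slower hydrolysis, its particles can strongly suppress differentiation and aggravate macrophage inflammation. The better tolerated octanediol gives particles that promote differentiation with little effect on macrophage cytokines.

2. **Melt equal masses of AKG and octanediol.** Their molar masses match, so this is equimolar. Stir for 36 hours at 120 °C without catalyst, under vacuum to remove water. Expect about 11–12 kDa.

3. **For stronger activity, include 6 kDa polyethylene glycol (PEG) in the melt.** Use the same mass as AKG, and quantify incorporation from the proton NMR peak near 3.65 ppm. Aim for about 13% by weight, because excess PEG makes the polymer dissolve in water.

4. **Purify according to solubility.** Precipitate plain polyester from dichloromethane into methanol. The PEG copolymer dissolves in methanol, so precipitate it from methanol into water.

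5. **Make the particles small.** Emulsify 50 mg of polymer in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol. Homogenizing gives about 1 µm, while two minutes of probe sonication gives more potent particles about a tenth that size. Evaporate the solvent and wash. Measure AKG release, since faster release is only inferred.

6. **Titrate each size separately.** Their optima differ, so center on 60 µg per well for large particles and 20–30 µg for small ones.

7. **Test both free diol and particles.** Divide the dose in µg/mL by 256, or 284 for decanediol, to get the maximum diol in mM. A tolerated concentration does not clear the particles, possibly because uptake concentrates the exposure.

8. **Accept batches on cell responses.** ALP and mineral must exceed untreated, diol-only and size-matched PLGA controls. Also test macrophages with and without lipopolysaccharide, since resting cells may hide amplified inflammation. The diol preference rests on little evidence and may vary with cell type.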